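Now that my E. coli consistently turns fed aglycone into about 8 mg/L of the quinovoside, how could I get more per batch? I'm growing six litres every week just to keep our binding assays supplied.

I'd try concentrated resting cells first. Grow and induce as usual, resuspend at an OD600 of 20 to 30 in 100 mM phosphate, pH 7.2, with 2% glucose, and shake in baffled flasks at 25 to 30 °C. Add aglycone in portions, keeping DMSO below 2%. Test three loadings at 10 mL scale, sampling cells and medium over 48 hours and maintaining pH and glucose.

If the aglycone disappears, feed more. If it precipitates, try hydroxypropyl beta-cyclodextrin. If it remains dissolved but unconverted, boost sugar nucleotide supply and transferase expression separately to see which limits you. If your donor is TDP-quinovose, improve supply by deleting rmlC, wecDE and vioAB where present, since they drain its precursor, TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it.

If output per cell won't improve, a two-litre fed-batch fermentation could supply several weeks' worth of biomass. Purify it in one campaign, recover unused aglycone, and freeze assay aliquots.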